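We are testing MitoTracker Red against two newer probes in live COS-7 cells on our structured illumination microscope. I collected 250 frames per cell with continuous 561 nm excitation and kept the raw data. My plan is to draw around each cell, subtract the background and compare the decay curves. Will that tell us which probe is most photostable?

Averaging over the cell is customary, but it also counts dye that has left light-damaged mitochondria for the endoplasmic reticulum. MitoTracker Red may even brighten initially and win undeservedly.

Instead, segment mitochondria with an automatic threshold recalculated for each frame, checking that reticulum stays excluded. Using averaged raw images, subtract background from the mean inside that mask and divide by the starting value. Display this beside your planned curve, and compare probes by when mitochondrial signal drops to 80% and where it finishes. Report fluorescence outside mitochondria and tubule widening as separate outcomes.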